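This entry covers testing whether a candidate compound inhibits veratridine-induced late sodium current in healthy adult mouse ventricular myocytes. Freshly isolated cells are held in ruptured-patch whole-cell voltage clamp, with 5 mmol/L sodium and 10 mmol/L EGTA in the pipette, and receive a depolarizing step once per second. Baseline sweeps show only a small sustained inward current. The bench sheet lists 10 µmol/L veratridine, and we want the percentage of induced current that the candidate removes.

1. Use the listed 10 µmol/L veratridine as the starting dose, because a direct current measurement needs enough modified channels to stand clear of noise. Doses must be titrated from about 20 nmol/L when intact, paced mouse myocytes are used to count extra calcium transients. There, longer depolarizations and sodium gained with each beat probably amplify a small current into calcium overload. These cells are in whole-cell voltage clamp, so the amplifier sets the length of depolarization while the pipette dialyzes sodium and buffers calcium. The usual micromolar approach applies.

2. Allow several minutes after break-in, then record a baseline. Accept only cells with stable leak and series resistance, because drift in either can resemble a drug effect.

3. Superfuse veratridine until the late current levels off. Keep the holding potential, step duration, and pulse rate constant, since channel modification depends on opening.

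4. Add the candidate with veratridine still present, and wait for a new plateau. Average the current over the same late window in each condition, well after the peak, so that each cell serves as its own control.

5. Return to veratridine alone. Recovery argues against rundown, and vehicle runs of equal length show how much change to expect from time alone.

6. Finish with a fully blocking concentration of a sodium channel blocker. Subtract the remaining current from the earlier records to remove leak and other background currents.

7. Subtract baseline late current to obtain the induced component. Calculate percentage inhibition as 100 × [1 − (induced current with candidate)/(induced current with veratridine alone)] for each cell, which allows for differences in cell size.

8. Measure peak current separately under conditions that give good voltage control, because a general sodium channel blocker would also reduce the late component.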